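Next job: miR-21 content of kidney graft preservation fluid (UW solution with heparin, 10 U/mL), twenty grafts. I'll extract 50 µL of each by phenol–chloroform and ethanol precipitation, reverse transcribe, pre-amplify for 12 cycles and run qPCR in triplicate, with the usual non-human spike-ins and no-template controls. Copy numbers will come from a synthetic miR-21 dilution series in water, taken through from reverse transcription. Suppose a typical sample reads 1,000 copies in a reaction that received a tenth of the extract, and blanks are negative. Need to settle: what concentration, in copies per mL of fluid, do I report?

Let's put the simple arithmetic up first. We have 1,000 copies in a tenth of the extract, so 10,000 copies from 50 µL, or 200,000 per mL. That assumes full recovery and that our samples reverse transcribe and amplify as well as standards in water.

Now we follow the heparin. Our 50 µL contains 0.5 U, roughly 3 µg. Like RNA, heparin is a water-soluble polyanion, so it stays in the aqueous phase and precipitates with ethanol. A tenth of the extract could deliver 0.05 U, or roughly 2.5–5 U/mL in a 10–20 µL reverse transcription. Inhibition can begin at roughly tenths of a unit per mL, so even partial carryover matters. We have up to 300 ng of a competitor for the enzyme against a tiny amount of RNA, and we should expect substantial inhibition.

Pre-amplification cannot restore cDNA that was never made, and it may be inhibited too. Our water standards escape all this, and negative blanks tell us nothing about it. The spike-ins can reveal it if we compare them with heparin-free controls, but they could look consistent across twenty equally inhibited samples. Different microRNAs can also be suppressed unequally, so they won't give a dependable correction. Precipitating so little RNA adds further loss, perhaps severalfold without carrier, while inhibition could cost tenfold or much more.

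So we should not report 200,000 copies per mL as the concentration. It is probably a substantial underestimate, and these data cannot give the true value. We should treat the extracts with heparinase I, with RNase inhibitor present, before reverse transcription, and put the standards through the same treatment. Then we confirm that a spike added after extraction reads as it does in water and that diluted extracts scale proportionally. We report the new copies per reaction multiplied by 200, divided by the fractional recovery of the pre-extraction spike.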